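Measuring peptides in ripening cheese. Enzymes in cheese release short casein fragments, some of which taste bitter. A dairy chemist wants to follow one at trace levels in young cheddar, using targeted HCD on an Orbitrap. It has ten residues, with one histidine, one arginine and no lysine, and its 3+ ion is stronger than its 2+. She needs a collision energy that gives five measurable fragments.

Compare the charge with the number of Arg, Lys and His residues. Here three exceeds two, and the unheld proton probably makes the backbone cleave readily. Start near a normalized energy of 15, half the default and perhaps ten below the 2+ optimum. Requiring five fragments does not push this into the twenties, since several can already be strong and harsher collisions destroy long ones. This estimate has limited support, so sweep a standard from 4 to 42 in twos, maximizing the absolute intensity of the fifth strongest fragment among those at least three residues long.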